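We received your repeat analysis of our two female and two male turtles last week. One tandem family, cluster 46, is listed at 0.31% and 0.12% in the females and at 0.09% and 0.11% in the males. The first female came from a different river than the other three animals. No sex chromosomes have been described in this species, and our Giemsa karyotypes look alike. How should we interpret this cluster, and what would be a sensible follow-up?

Cluster 46 is most likely a satellite whose abundance varies between individuals or populations, and these figures don't support sex linkage. The female from the same river as the males has 0.12%, essentially matching their 0.09% and 0.11%. The apparent female excess therefore rests on the one animal from elsewhere, and threefold differences in satellite abundance can occur within a species.

Library bias is the next possibility, particularly if her sample was prepared separately. Check whether other repeats with similar GC content are also shifted. A sex-linked expansion confined to her river remains possible but is less likely.

If you want to settle this, run qPCR for cluster 46 against a single-copy gene in about five to ten animals per sex from each river, including the original four. High values in both sexes from her river would indicate a population difference, while scattered high values would indicate individual variation. A consistent female excess would justify FISH as a search for a W. Without one, there is no reason to favour cluster 46 over other satellites, although autosomal copies can mask a W site.

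If your real aim is finding sex chromosomes, first check for incubation data on this species or its relatives, since most turtles have temperature-dependent sex determination. Matching Giemsa karyotypes cannot exclude subtle sex chromosomes, so if genetic determination looks plausible, I'd put the effort into RADseq of 10 to 15 reliably sexed animals per sex from one river.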